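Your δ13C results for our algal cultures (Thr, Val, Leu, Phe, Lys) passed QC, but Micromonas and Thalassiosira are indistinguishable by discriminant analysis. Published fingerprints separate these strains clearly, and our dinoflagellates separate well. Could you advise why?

The likeliest explanation is that your set lacks isoleucine. Micromonas is a prasinophyte and Thalassiosira a diatom, and these groups can overlap on Thr, Val, Leu, Phe and Lys yet separate once isoleucine is included. Dinoflagellates can still separate well because they differ in other amino acids, and passing QC does not guarantee that the measured compounds distinguish every group.

This may not hold for every strain, but the quickest test needs no new measurements. Take the published data, keep only Thr, Val, Leu, Phe and Lys where available, recentre each sample on their mean, and repeat the analysis with leave-one-out cross-validation. Look at the errors between these two strains, since overall accuracy can hide one merged pair. Then work through these possibilities.

1. If the published strains now overlap, the amino acid set is the cause. Add isoleucine back and recentre to confirm that it restores the separation, then try any other omitted compounds if it does not. We can check whether that peak is recoverable from your existing chromatograms and standards. Isoleucine elutes close to leucine in common methods, so it may need a rerun with a slower temperature ramp.

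2. If they still separate, compare the statistical treatment. Centre your values in the same way, use equal priors, and inspect LD2 and later axes, because the dinoflagellates may dominate LD1. With only three or four cultures per strain, the model will also be unstable, so plot each amino acid directly and add independent cultures if the means differ but the scatter is large. Repeat injections do not count as replicates.

3. If your two strains really have the same centred pattern, check the cultures. Cross-contamination or a labelling error would pass analytical QC, and heavy bacterial growth could blur the difference. Microscopy should readily distinguish tiny Micromonas flagellates from Thalassiosira. If either is suspect, regrow verified stocks and harvest in exponential phase under matched conditions.

Please send us the paper and your analysis table, and keep any remaining biomass frozen. Any consumers you later classify will need the same amino acid set. If isoleucine is needed and cannot be recovered, treat the two as a combined source and use pigments or sequencing where you need to distinguish them.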